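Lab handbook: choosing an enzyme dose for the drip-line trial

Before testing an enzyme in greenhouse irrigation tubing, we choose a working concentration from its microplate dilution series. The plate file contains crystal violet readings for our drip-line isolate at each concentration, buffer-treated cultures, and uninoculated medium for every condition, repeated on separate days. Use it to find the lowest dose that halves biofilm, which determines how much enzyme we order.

1. Blank every culture against uninoculated medium with buffer. Protein can stain more without bacteria, so dose-matched blanks can fake inhibition and make you order too little.

2. Calculate (treated culture − blank)/(buffer culture − blank), provided buffer cultures clearly exceed the blank. Choose the lowest dose consistently at or below 0.5, since extra dye cannot cause that drop.

3. Report enzyme-only staining above the blank separately, because interference is unpredictable and may mask activity.

4. If that interference could change your choice, count viable attached cells before ordering.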